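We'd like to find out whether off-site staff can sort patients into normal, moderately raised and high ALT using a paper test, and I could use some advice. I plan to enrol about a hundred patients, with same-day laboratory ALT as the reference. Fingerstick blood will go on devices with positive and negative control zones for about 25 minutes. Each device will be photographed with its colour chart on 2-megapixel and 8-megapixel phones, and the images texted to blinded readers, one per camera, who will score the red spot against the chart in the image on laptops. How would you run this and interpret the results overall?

Let's follow the colour from the paper to the reader. The phone changes exposure and white balance, texting compresses the image, and the laptop shifts the colour again. But the chart makes the same journey in the same frame, so those changes largely affect spot and chart together. Resolution matters little, since even at 2 megapixels a spot a few millimetres wide spans dozens of pixels in a close photograph. To misclassify many patients, we would need glare, uneven shadow or distortion severe enough to merge chart steps. With diffuse light and no flash, we should mostly see small shifts that matter only near a cutoff.

Next, we have an enzyme reaction, so colour depends on time and temperature, and the chart cannot correct for those. A minute's error in 25 is only about 4%, but a much warmer room could move borderline patients up a category. We can contain that by recording temperature, using the read time appropriate to it and taking both photographs back to back.

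We also have one reader per camera, so any difference between phones could really be a difference between people. That limits the camera comparison, but not the main question. Swapping the image sets for a later blinded read would separate the two.

So I would run it essentially as planned. We fix the three categories beforehand, recruit enough patients with raised and high ALT, and exclude but report devices with failed controls. An on-site reading at the time of photography would show whether errors arise in the device or the imaging. We then tabulate each reader's categories against laboratory ALT, paying most attention to high patients who were undercalled. I expect useful agreement with both phones, with most errors falling into the adjacent category near a cutoff. That would support remote triage, with laboratory confirmation of high or borderline results.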